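A microscopist timing the fading of retinal fluorescence would naturally assume that pooling each cell's photons simply sharpens the estimate. In dim images it also lengthens it, possibly because smaller pixel groups catch too few late photons. Either method passes the usual tests of fit. Precision judged inside one procedure leaves out the effect of having chosen that procedure.

Consider a case from brain imaging.

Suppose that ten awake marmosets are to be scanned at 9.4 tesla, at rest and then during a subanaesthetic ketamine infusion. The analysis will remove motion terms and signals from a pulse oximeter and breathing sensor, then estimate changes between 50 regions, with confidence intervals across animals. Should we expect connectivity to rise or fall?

The intervals, like the microscopist's fit statistics, are calculated within one treatment of the data. Here that treatment is noise removal. Patterned artefacts missed by the sensors could grow under the drug and make every animal appear more connected. The match has a limit, though: lifetimes shift by a fairly consistent offset, while connectivity maps can differ too much for any simple correction.

Under ketamine, human node-to-node changes are predominantly upward after physiological or tissue regression, and predominantly downward after spatial independent component analysis (ICA) removes noise. Tentatively expect a rise from this plan, and check whether marmosets show the same reversal.

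Identify ICA noise in every run, inspecting labels before and during infusion. Regress it out alongside the sensor signals and 24 motion terms, and compare with models that omit ICA. To test whether merely adding regressors changes the answer, supply a tissue model with phase-randomised ICA and sensor regressors. While the drug's noise is large or unknown, favour the ICA result, but show the others beside it, because ICA can remove neural signal too.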